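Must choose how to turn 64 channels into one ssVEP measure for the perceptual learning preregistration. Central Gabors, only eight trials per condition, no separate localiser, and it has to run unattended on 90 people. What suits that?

I'd use Oz minus the mean of Oz, O1, O2, POz and Iz. Central Gabors project near Oz, so this approximate Laplacian can cancel more shared noise than signal, and nothing needs fitting to your few trials.

The gain isn't guaranteed, so pilot it against an average-referenced cluster, averaging amplitudes from Oz, O1, O2 and POz. Prefer that if responses are broad or lateralised, or its z-scores and between-day reliability are better. Preregister your choice and these steps:

- Detect and interpolate bad channels by fixed thresholds, then re-reference. Require three original cluster channels, including Oz, and six clean trials per condition.
- Drop the first 500 ms, keep whole stimulus cycles, and average trials if they are phase-locked.
- Take the amplitude at the response frequency (the reversal rate, if reversing) and subtract the mean of neighbouring bins.

Spatial filters such as RESS can improve signal-to-noise when topographies vary, but can overfit eight trials. If you want one, make it a secondary analysis, trained across all conditions and sessions and applied to held-out trials, so that filter differences cannot mimic learning.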